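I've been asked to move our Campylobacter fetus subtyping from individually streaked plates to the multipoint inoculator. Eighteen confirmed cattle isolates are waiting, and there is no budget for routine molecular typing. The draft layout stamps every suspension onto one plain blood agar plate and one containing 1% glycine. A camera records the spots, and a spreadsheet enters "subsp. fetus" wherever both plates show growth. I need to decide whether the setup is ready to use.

The spreadsheet rule has to change. Whether stamped or streaked, subsp. *venerealis* may grow at up to 1.1% glycine, so a spot at 1% cannot identify *fetus*. The formula should require clear growth beyond 1.1%.

I'll stamp duplicate sets at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v, counting blood in the volume), starting from McFarland 1 suspensions. After about three microaerobic days at 36–37°C, I'll log each isolate's highest concentration with definite growth.

Neither this spacing nor our pin delivery has been validated, and the threshold rests on little evidence. Every plate will therefore carry genotyped *fetus*, classical *venerealis* and biovar intermedius. I'll accept a run only if all grow on plain agar and *fetus* alone passes 1.1%.

The sheet also needs H2S and selenite columns. Two positives suggest *fetus* if growth passes the threshold and intermedius if it doesn't. Two negatives without such growth suggest classical *venerealis*. Faint spots and other patterns get repeated. All calls remain presumptive, and any *venerealis* or breeding certification case goes out for genetic confirmation.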